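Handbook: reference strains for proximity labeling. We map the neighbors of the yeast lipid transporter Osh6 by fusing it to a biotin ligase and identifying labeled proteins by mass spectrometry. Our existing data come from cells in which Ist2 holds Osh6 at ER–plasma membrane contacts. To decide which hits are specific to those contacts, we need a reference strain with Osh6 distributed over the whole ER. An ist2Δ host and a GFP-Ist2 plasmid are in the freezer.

Most people would start by deleting Ist2's plasma-membrane-binding end, residues 878–946. However, that protein can mislocalize and appear to aggregate even from its own promoter, so your reference could list the neighbors of a clump. A substitute plasma membrane anchor rescues it, suggesting that the long disordered linker needs both ends attached.

1. Graft the Osh6-binding region, residues 704–761, onto the cytosolic side of a well-behaved ER protein. This avoids leaving the long linker free, but it is untested, so build several versions.
2. Include spacers of roughly 25–40 residues, because a site close to the ER recruits poorly.
3. Image each version in ist2Δ cells beside full-length Ist2, the truncation and an ER marker. General ER targeting includes a nuclear ring. Results from other labs are mixed, so check this with your own tags.
4. Redesign if faint signal or stray puncta recur, since dimmer transformants may share the defect.
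5. Confirm recruitment of tagged Osh6 against a binding-site mutant before labeling, because some Osh6 is always cytosolic.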